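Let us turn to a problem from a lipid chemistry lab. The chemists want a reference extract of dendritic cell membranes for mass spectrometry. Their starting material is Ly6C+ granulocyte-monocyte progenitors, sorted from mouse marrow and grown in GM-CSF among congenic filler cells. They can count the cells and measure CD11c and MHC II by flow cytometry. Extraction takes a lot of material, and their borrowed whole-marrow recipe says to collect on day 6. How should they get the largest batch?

They should give the culture three weeks. That recipe suits dendritic cells descended from monocyte-dendritic cell progenitors, which peak by about day 7. Granulocyte-monocyte progenitors, including the Ly6C+ ones, reach their peak after the second week. You might be tempted to wait until day 8 or add more cytokine, but the delay seems to be built into the cells, and neither change closes the gap.

So our chemists renew half the GM-CSF medium every three to four days and aim for days 16–21. They gently pipette off the loose cells and sort the live, donor-marked, CD11c+ MHC II-high population, which they should expect to be largely CD32b-positive.

How firm is that date? It rests on work from one laboratory, and you should not carry it over to human cells, FLT3 ligand or added IL-4. Have them sample parallel wells on days 7, 14, 17 and 21. They multiply the live count by the donor fraction, then by the fraction of donor cells that are dendritic cells. The largest answer wins, because a higher percentage in a shrinking culture can mean less lipid.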